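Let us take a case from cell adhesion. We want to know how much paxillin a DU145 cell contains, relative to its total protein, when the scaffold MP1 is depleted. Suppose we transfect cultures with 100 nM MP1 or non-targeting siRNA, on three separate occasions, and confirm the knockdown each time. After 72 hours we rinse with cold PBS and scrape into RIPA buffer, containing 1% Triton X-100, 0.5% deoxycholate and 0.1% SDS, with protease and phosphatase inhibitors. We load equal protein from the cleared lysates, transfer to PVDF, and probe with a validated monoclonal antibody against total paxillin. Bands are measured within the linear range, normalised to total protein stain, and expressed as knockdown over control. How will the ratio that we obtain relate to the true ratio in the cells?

We should obtain a ratio close to the true one, within the ordinary scatter of blotting across three experiments.

Because we discard a pellet, we might wonder whether depleting MP1 moves paxillin into material that resists extraction, making it seem lost. For that to matter, a substantial share would have to be insoluble, and that share would have to differ between treatments. However, much of the cell's paxillin is cytosolic, and the rest is held at adhesions by noncovalent contacts that exchange within seconds to minutes. Scraping into Triton, deoxycholate and SDS recovers both pools well, so even enlarged adhesions should give up their paxillin. If the unextracted share rose from, say, 2% to 5%, our ratio would shift by only about 3%, less than a blot can resolve.

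Our antibody reports total paxillin, our bands lie within the linear range, and the stain corrects for loading and transfer. We can therefore read a ratio near 1 as little or no change, and a reproducible 0.5 as roughly half as much paxillin per unit of protein.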